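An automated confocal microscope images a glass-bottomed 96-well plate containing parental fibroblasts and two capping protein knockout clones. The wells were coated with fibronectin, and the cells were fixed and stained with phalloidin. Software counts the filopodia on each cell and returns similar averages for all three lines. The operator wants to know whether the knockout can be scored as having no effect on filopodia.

Scoring "no effect" would mistake a result on one coating for a property of the gene. Write the mean count on surface s as P(s) for parental cells and K(s) = P(s) + G − M(s) for knockouts. Here G is the potential gain from losing capping protein, and M(s) is the part suppressed by adhesion.

The measured difference is therefore D(s) = G − M(s). On fibronectin, knockout fibroblasts build excess stress fibers and focal adhesions, and M can cancel G, possibly through increased membrane tension. Imaging more wells cannot separate these terms. Changing the surface exposes the suppression:

D(weak) − D(fibronectin) = M(fibronectin) − M(weak).

So seed all three lines sparsely in bare glass, poly-L-lysine and fibronectin wells, keeping serum constant. Fix once all have attached and parental spreading is stable. Dispense gently, because automated washing can remove loosely attached knockouts. Count from projected stacks and calculate D for each clone and surface.

A positive D confined to the weak surfaces indicates masking, provided live imaging shows that the projections grow outward. Report each score with its coating.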